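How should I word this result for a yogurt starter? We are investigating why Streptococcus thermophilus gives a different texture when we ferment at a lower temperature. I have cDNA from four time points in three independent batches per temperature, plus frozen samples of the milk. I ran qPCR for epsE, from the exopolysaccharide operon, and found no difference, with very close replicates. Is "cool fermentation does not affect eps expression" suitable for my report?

For now, write "We detected no change in epsE transcript, and the other eps genes may differ." Close replicates mean that you measured epsE precisely. They cannot tell you whether it represents its neighbors, which may rise or fall even when transcribed with it. There is little evidence on how common that is, but your remaining cDNA can settle it for your starter.

Design an amplicon within each gene, covering regulation, chain-length control, sugar transfer, polymerization and export. If that costs too much, cover every role and transcription unit, include several transferases, and limit your claim to those genes.

At each time point, calculate ΔCq as target Cq minus mean reference Cq. With near-perfect efficiency, log2 fold change is standard-temperature ΔCq minus cool ΔCq. Graph the genes separately with confidence intervals, alongside polysaccharide per cell from the frozen milk.

If one seems to depart from epsE, test whether the Cq difference between the two shifts with temperature, which removes reference-gene error. Your original sentence is justified only if all the genes' intervals rule out a change large enough to matter.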